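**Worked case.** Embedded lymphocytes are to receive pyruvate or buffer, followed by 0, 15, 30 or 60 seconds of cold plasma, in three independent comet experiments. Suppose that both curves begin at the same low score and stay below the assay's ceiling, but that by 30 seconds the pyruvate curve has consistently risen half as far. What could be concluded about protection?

**Solution.** A protective additive is being judged in living cells, where such compounds sometimes break DNA themselves and obscure their own benefit. Carboxy-PTIO, for instance, protects plasmid yet can give about 60% damage in unexposed lymphocytes. Experience varies between laboratories and cell types, which is why each scavenger needs checking in the cells concerned.

That artefact requires the additive to raise damage without exposure. Here the zero-second samples contain pyruvate, undergo the same handling, and score as low as buffer. The design has already settled the matter.

The usual reading therefore stands: a shallower rise from a normal baseline means protection. Divide the rise with pyruvate by the rise with buffer, subtract from one, and report 50% protection at 30 seconds.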